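Can tidying a molecule for measurement remove the effect being measured? I have been reading about antitrypsin, whose sugar chains are often clipped to simplify mass spectra. In one variant, an inner sugar favours binding to the enzyme elastase, probably by repositioning the chain's tips. Clip the tips and the advantage vanishes, though that sugar remains.

So keeping the interesting part does not guarantee keeping its function, if it works through its neighbours.

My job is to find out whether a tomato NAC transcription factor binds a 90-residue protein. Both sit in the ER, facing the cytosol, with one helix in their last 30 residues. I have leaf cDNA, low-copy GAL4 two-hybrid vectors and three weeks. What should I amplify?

My instinct is to tidy away the helices, since the reporters are nuclear. But the conserved domain could be like that inner sugar, present yet ineffective. The anchors may make the contact or line up the partners, and without them I could wrongly report no binding.

It is an empirical fact that anchored ER proteins can pair selectively in this assay, and that deletion can destroy the signal. I will therefore amplify both genes through their stop codons and put GAL4 domains at their N-termini, each as bait and prey. Those four constructs come first. One extra reverse primer per gene gives four anchorless versions to run alongside. Empty vectors and an unrelated tail-anchored ER protein must stay negative.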